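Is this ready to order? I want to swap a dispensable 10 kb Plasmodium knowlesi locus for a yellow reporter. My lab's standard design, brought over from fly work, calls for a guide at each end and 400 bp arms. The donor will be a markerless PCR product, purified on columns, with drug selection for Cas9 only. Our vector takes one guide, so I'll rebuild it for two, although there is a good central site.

Best answer: Before ordering, consider that your standard design was worked out in a different species. Any recipe tuned on one group of cases has their behaviour baked in, and predicts that behaviour for newcomers too. Vessel-tracing software trained on eye and chick membrane photographs can count one thick skin vessel as many branches, possibly because it is unfamiliar with such widths.

Your recipe's training material was flies, and it presumes that arms far from a cut are nearly useless. That undersells a single guide in P. knowlesi and costs you a vector rebuild. Here the edited fraction drops gently with distance, probably because, without canonical end joining, cut parasites mostly repair from the donor or die.

Arm length recovers much of the drop. With each arm 5 kb from the cut, expect around 15% edited at 400 bp and around 50% at 800 bp, as rough planning values. Put the central guide in your existing vector and order primers for arms of at least 800 bp. Allow two to three weeks for recovery, then check 8 to 12 clones for both junctions and absence of the deleted sequence.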